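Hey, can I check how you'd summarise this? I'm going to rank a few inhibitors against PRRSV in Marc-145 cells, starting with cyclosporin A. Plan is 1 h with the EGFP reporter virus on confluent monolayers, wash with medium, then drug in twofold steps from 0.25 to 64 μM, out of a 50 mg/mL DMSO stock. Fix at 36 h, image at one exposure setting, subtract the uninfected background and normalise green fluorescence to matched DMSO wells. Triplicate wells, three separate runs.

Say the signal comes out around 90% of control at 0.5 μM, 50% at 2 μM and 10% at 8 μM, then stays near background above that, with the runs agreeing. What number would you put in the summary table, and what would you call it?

The signal begins with virus that enters before the drug is added. Replication produces EGFP, and progeny spread to neighbouring cells over 36 hours. Fixation retains the accumulated intracellular reporter while released virus is discarded, so fluorescence reflects replication and spread rather than infectious yield.

Signal could also disappear if damaged cells detach. That would require substantial loss at 2 μM, whereas cyclosporin A toxicity in confluent monolayers generally emerges at roughly tens of micromolar. It could affect the highest doses, but the curve has already bottomed out there.

The drug starts as a stock of about 42 mM, giving only 0.15% DMSO at the top dose, which the matched wells cover. Some will bind serum or plastic, making the concentration nominal, as is usual in cell assays. Precipitation is unlikely near the midpoint.

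The table should report an EC50 of about 2 μM, defined as the concentration halving PRRSV-EGFP fluorescence relative to DMSO in Marc-145 cells at 36 hours, with drug added after adsorption. The final entry should be the geometric mean of the three fitted values with its confidence interval. A parallel viability curve would add a CC50 and selectivity index for comparing inhibitors.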